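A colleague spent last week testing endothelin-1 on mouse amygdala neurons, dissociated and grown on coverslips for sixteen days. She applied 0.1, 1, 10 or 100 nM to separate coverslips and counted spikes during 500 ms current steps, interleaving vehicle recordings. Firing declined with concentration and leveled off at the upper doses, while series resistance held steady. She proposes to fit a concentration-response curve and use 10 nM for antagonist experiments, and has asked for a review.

Her plan is reasonable. Nanomolar endothelin-1 causes trouble in acute slices, where surviving blood vessels constrict, recordings become unstable and spikes can vanish for reasons unrelated to neuronal receptors. That is why amygdala slice work stays near 200 pM. These neurons were dissociated and grown on glass, so there are no vessels to contract, and that ceiling does not apply.

She should go ahead with all four concentrations. She can express each cell's firing relative to its baseline, compare it with vehicle at the same elapsed time, and fit the curve against log concentration. A few intermediate doses would define the midpoint better, and independent culture preparations should serve as the biological replicates.

Using 10 nM for the pharmacology is fine if it gives a clear, reproducible response. She should run vehicle, peptide alone, antagonist alone and the combination, using BQ-788 for ETB and BQ-123 for ETA. With her usual checks on cell health and access, she can report concentration-dependent suppression of firing in cultured neurons.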